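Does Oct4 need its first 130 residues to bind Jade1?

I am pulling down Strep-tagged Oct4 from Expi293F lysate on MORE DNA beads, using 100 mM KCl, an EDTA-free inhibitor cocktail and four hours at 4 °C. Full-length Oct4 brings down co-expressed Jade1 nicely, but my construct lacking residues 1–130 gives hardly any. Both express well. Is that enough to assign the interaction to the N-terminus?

Not yet. That truncation can be degraded during cold binding, after you have sampled your input, and your cocktail does little against the proteasome. Repeat with fresh 20 µg/mL MG-132 plus cocktail in all lysates and binding buffers. The evidence is limited, so verify protection against a DMSO control by blotting whole reactions, beads and all. End/start signal should approach one for both constructs and Jade1. Keep the MORE site, which favors recruitment, and divide bound Jade1 by its input, because full-length Oct4 can reduce Jade1 levels.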